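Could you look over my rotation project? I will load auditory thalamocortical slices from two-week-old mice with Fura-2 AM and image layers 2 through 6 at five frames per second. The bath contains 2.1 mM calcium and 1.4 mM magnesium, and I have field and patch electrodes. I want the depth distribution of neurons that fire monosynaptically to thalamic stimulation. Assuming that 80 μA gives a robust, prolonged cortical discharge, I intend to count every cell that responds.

A calcium transient appears whether a neuron fires to thalamic input or joins the recurrent burst, or UP state, that follows. Your frames cannot separate these events. Most cells in your count would fire only during the burst, so the depth profile would mainly describe network recruitment.

Weaker stimulation is an unreliable escape, because UP states can start at currents too low to give detectable short-latency spikes. That ordering rests on limited evidence, so begin by checking it.

1. Run a series from about 10 to 150 μA in your usual bath. Score pulse-locked spikes and UP states separately in layers 4 and 5. If early firing is reliable and levels off before bursts appear, image there. Otherwise, continue.
2. Prepare high-divalent ACSF by raising calcium to 4 mM and magnesium to 4.2 mM, with chlorides replacing phosphate and sulfate salts. Adding 40 μM APV is an alternative.
3. Take most care over the current. On a layer 5 multiunit electrode, four pulses at 40 Hz should evoke UP states on consecutive trials in your usual bath, but none in the new one. This typically takes 50–100 μA.
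4. Verify that the bursts have stopped and the early field potential persists, then collect your movies. Expect roughly 10–20% as many responders.
5. Patch several. Accept EPSP latencies under 5 ms, spike latencies under 10 ms and jitter under 1 ms, allowing later spikes in Martinotti-like cells. Exclude antidromic cells, which keep firing in 10 μM CNQX plus 40 μM APV.

Suppression can also silence direct responders, perhaps some types more than others, even with an intact field potential. That could distort your depth profile. Present it as a possibly biased subset, and before calling any layer sparsely driven, hold a few of its direct responders on-cell through the solution change.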